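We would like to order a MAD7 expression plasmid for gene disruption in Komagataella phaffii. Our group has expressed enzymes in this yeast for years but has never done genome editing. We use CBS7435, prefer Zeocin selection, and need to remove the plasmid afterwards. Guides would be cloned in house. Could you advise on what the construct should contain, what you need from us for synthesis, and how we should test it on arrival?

I'd order a single episomal plasmid carrying both MAD7 and the guide cassette. Fuse the nuclear localisation signal from K. phaffii Set7 to MAD7's C terminus, since the SV40 signal used for Cas9 usually gives few mutants with MAD7 here. Choose signal and coding sequence as a pair. Copy a human-codon gene validated with Set7 exactly, as versions differ severalfold, or use the developer's E. coli-optimised gene. Avoid K. phaffii codon optimisation, which can abolish editing with Set7.

Include PARS1 for replication, an E. coli origin, and a Zeocin marker expressed in both hosts. The bidirectional HTX1 promoter can drive both nuclease and guide, each with its own terminator. Flank the MAD7 direct repeat (preferably the developer's E. coli version) and spacer with hammerhead and HDV ribozymes, and make the spacer position a Golden Gate dropout. Because the repeat comes first, the hammerhead stays the same for every guide.

For synthesis, the supplier needs an annotated sequence, or your approval of their design, plus your preferred Type IIS enzyme so that its sites can be removed elsewhere. Choose one that doesn't cut MAD7, and forbid reoptimisation. State the host, any backbone you want reused, and whether the work is commercial, and check the current MAD7 licence terms. Ask for whole-plasmid sequencing and, if affordable, a second version with a control guide already cloned.

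The best pairing may differ between vectors, so pilot yours. On arrival, propagate it in low-salt LB with 25 µg/mL Zeocin. Test three guides against GUT1, using 21 nt spacers early in the coding sequence with a TTTV PAM on their 5′ side. Electroporate 100 to 500 ng of uncut plasmid, recover for two to three hours, and plate on YPDS with 100 µg/mL Zeocin, alongside guide-free and no-DNA controls. After three to four days, restreak 40 to 70 random colonies per guide, including small ones, and patch onto minimal glycerol and glucose plates. Mutants grow poorly on glycerol, and sequencing will confirm the frameshifts. CBS7435 needs no donor for this.

Efficiency varies widely between guides, so try several per gene. If editing is low, passage once more under selection, and if all three fail, check MAD7 expression and the guide cassette, and reconsider the signal and coding sequence, before moving to your own targets.

To remove the plasmid, grow two or three passages in plain YPD, streak out, and keep Zeocin-sensitive colonies. Confirm by PCR that MAD7 is gone, since the plasmid occasionally integrates, and resequence the edit before banking.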